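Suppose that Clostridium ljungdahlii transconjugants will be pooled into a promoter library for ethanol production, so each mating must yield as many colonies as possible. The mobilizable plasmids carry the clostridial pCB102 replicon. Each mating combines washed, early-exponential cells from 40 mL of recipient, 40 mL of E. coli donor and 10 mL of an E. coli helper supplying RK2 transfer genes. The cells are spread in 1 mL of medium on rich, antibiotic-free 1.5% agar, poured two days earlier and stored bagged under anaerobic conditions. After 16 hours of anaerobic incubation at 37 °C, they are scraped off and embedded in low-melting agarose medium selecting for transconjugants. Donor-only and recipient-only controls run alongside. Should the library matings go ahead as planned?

The donor has to work without oxygen here, so will transfer have enough energy? E. coli ferments on rich medium, and RK2 transfer can occur anaerobically. Washing removes carried-over antibiotics, and sixteen hours allows the helper plasmid to reach the donor and then mobilize the library. Two days of anaerobic storage also helps keep oxygen in the agar from harming the recipient.

Could the plasmids fail to establish, or the colonies be false? The pCB102 replicon functions in C. ljungdahlii, and conjugated DNA enters as a single strand, which reduces its exposure to restriction. Low-melting agarose limits heat injury, while the two controls will expose either parent surviving selection. I see nothing to change there.

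Will the cells actually be mating on a solid surface? RK2 makes short, rigid pili and transfers far better between immobilized cells than in liquid, where pairs separate easily. A standard plate has about 60 square centimeters of surface, so 1 mL makes a layer roughly 170 micrometers deep, dozens of cell lengths. Ninety milliliters of early-exponential culture should supply only some tens of microliters of cells, so that layer is mostly liquid until the agar absorbs it or it evaporates.

Would that happen quickly? Plates bagged after pouring retain nearly all their water and take up more only slowly, and a covered plate loses little to evaporation. The cells could therefore spend much of the mating in suspension. Some colonies would probably still appear and both controls would look clean, so the shortfall could pass unnoticed. For a single construct that hardly matters, but here fewer independent transfers means lost promoter variants.

I would run the library matings with one change: dry the plates uncovered in the anaerobic chamber beforehand, enough that the spread suspension soaks in and leaves no free liquid when incubation starts. I am fairly sure that a persistently wet surface would cost transconjugants, although I cannot say by what factor.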